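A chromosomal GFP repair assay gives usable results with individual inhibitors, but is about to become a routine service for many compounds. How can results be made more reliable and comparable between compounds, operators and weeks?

The biggest gain comes from expressing every result relative to the same controls on every plate: vehicle, no nuclease and a reference inhibitor for that pathway. Chart these over time and set acceptance limits beforehand, such as vehicle signal tenfold above background and replicate CV below 15%.

Bank one large batch of cells and nuclease reagent, limit passages, and fix seeding density, DMSO, timing and gates. Track delivery with a cotransfected red marker, or use an inducible nuclease if transfection dominates the variation.

Test compounds as dose series on three separate days, collecting at least 500 GFP-positive events per vehicle sample. Report viability, cell cycle and compound-only fluorescence alongside potency, since each can distort apparent repair.

Also run every compound without nuclease in each reporter line, matching dose and duration, because an occasional drug turns the reporter green by itself and hides inhibition. If background rises appreciably, report the result as confounded and remeasure with pre-cut, non-replicating reporter plasmids, which support but cannot prove chromosomal inhibition.

Before launch, have every operator run the same blinded panel to establish how small a difference the service can resolve.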